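The end of a response can be a poor guide to its beginning. Apply the insecticide lotilaner to fly GABA receptors together with a little GABA, and the first current grows, although later ones shrink. The drug possibly moves between binding positions. Record late, and you see only inhibition.

Or block protein synthesis with cycloheximide while stimulating cells. Certain transcripts are suppressed initially, then recover, probably owing to stress signals and missing feedback. Sample late, and you call them unaffected. The mechanisms differ, but each early effect is overwritten.

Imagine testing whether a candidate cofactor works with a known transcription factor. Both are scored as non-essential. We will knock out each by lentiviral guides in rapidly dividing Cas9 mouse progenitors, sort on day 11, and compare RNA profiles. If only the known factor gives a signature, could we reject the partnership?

Day 11 is our late recording, and the cofactor's targets may be our recovered transcripts. Its knockouts might have adapted or been outgrown while the other signature lasted. We could discard a true partner.

So we could not reject it yet. A sorted, dividing pool can display a large response on days 3–5 and lose it by about day 7, even when the gene is non-essential. Other groups' findings are mixed, so check directly. Profile both knockouts on days 3, 4 and 5 against same-day controls, and compare their fold changes. With one harvest, take day 4, or day 2 for essential genes.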